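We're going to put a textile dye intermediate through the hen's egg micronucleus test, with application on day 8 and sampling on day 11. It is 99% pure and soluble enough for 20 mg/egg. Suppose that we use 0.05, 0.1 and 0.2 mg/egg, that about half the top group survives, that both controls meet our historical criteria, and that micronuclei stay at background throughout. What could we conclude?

Best answer: You would have stopped at a hundredth of what you can dissolve, because the embryos couldn't take much more. Any test that needs living subjects has a blind region above the lethal dose, and an effect that only becomes measurable there looks just like no effect.

Your controls would show that the assay was working, but not that 0.2 mg was enough to reveal this intermediate's activity. Some real genotoxins, including benzo[a]pyrene, kill day-8 embryos at doses too small to raise micronuclei. Writing "not genotoxic" could clear another of them.

With strong toxicity below 1 mg/egg, your result would be unresolved until you had tried a single day-9 dose. For unknown reasons, that can allow two- to tenfold higher doses and uncover missed activity. Only a few compounds support this, so yours could go either way.

Redo the range-finding on day 9, extending above 2 mg/egg, and choose at least three doses up to the new limit, keeping viability at 40% or more. Include both controls and sample on day 11 as before. Don't swap in dosing on three successive days, which has no demonstrated detection benefit. Call the intermediate positive if a statistically flagged increase exceeds your historical range and is dose-dependent or reproducible. If a valid day-9 test stays flat up to its toxic limit, you can then report a negative.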